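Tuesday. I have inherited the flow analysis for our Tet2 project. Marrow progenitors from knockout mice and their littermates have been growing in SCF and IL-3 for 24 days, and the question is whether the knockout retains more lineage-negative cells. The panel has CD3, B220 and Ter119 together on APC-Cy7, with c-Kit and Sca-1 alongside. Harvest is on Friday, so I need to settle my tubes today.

I must set the lineage boundary above the dim cells in a tube containing the full panel, with lineage antibodies replaced by controls matched for isotype, fluorochrome and concentration. Each genotype gets its own. By now mast cells probably dominate, and they bind antibodies nonspecifically. A fluorescence-minus-one tube misses that binding, so its gate would call them lineage-positive and could fake a genotype difference. I will suppress the binding by adding titrated heparin alongside Fc block before staining. The evidence is only qualitative, so I will keep a heparin-free isotype tube for comparison.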